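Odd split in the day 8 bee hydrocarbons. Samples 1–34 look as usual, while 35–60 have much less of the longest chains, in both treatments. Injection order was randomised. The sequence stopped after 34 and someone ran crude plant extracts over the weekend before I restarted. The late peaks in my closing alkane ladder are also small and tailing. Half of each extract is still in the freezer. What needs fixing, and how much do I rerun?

The plant extracts almost certainly fouled the inlet and column front, since your ladder has suffered too. Plan to rerun 35–60 plus about six earlier samples.

1. Have the operator replace the liner and septum, inspect the inlet seal, trim about 50 cm from the column and bake it out.
2. Leak-check, then run a blank and ladder. Proceed once late peak shapes and long-to-short chain ratios match your opening ladder. Otherwise, trim further or replace the column.
3. Warm and vortex the reserves to redissolve the long chains, then inject in random order, using the new ladder for retention indices.
4. If the six match their original results, keep 1–34. If not, rerun all 60.

Discard the affected measurements rather than correcting them, because one internal standard cannot compensate for losses that depend on chain length.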